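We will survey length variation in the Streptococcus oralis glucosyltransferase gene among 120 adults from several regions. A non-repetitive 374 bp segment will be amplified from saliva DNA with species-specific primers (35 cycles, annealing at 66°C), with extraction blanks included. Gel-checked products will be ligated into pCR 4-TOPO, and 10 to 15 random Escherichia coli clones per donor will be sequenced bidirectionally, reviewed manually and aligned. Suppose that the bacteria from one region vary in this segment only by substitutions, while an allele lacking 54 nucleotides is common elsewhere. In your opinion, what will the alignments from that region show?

Consider one template molecule from that region. While saliva waits for extraction, its host cell may divide or die, and the DNA may be nicked or broken. A break within the target prevents amplification, but does not neatly remove an internal block. The surviving templates enter PCR at full length.

In each cycle, the strand is melted, primed at 66°C and copied. Could it lose 54 nucleotides here? The polymerase would have to skip a stable hairpin, or a partial product would have to reanneal at a matching repeat farther along. A non-repetitive segment offers little opportunity for either, and the warm annealing step discourages folding and weak pairing. Such a short target is also readily completed in each extension. To appear regularly among 10 to 15 clones, a deletion would need to arise early or repeatedly and reach several percent of the product, which is unlikely. Late-cycle template switching merely shuffles substitutions among molecules of equal length.

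During transfers, the molecule could be joined by a short amplicon from another region's sample. That is possible with 35 cycles, but it would have to compete with the donor's own template, and widespread carryover should show in the blanks. Once joined to the vector and taken into E. coli, the insert is copied as a small gene fragment with no repeats to encourage deletion. Any cloning preference for shorter inserts can only favour molecules already present. The molecule therefore reaches sequencing with its original length.

The alignments from that region should show uniform 374 bp sequences differing by substitutions, with no 54-nucleotide gap. A few isolated changes will be polymerase errors. The 320 bp allele should appear in donors from the other regions, and in a combined alignment this region's sequences will run uninterrupted across its gap.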